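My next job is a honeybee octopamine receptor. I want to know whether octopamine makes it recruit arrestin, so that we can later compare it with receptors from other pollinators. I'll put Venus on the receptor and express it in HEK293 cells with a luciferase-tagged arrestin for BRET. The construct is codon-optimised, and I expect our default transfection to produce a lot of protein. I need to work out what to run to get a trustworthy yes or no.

Octopamine against vehicle at one high expression level could give me a trustworthy yes, but not a trustworthy no. Abundant receptor can recruit arrestin before ligand arrives and so hide the response. That is known for human P2Y1-Venus with β-arrestin 2-RLuc in HEK293T cells. For my bee receptor it is a possibility to check, and constitutive G protein activity wouldn't settle it. I need the arrestin baseline itself.

1. I'll begin with the default transfection and cells carrying tagged arrestin alone. If octopamine gives a good rise, I'll keep that amount. A flat response with vehicle well above arrestin alone is my warning sign.

2. If the response is flat, I'll transfect the default receptor amount, one tenth and one hundredth. Arrestin plasmid stays the same in all of them, and empty vector makes up the total DNA. I'll include arrestin alone again and check that donor luminescence holds constant.

3. Every level gets vehicle, octopamine and an inverse agonist, if I can find one for this receptor. I'll choose concentrations from its own pharmacology and use one read time throughout.

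4. I'll subtract arrestin-only BRET from vehicle BRET to judge each baseline. Then I'll subtract the matching vehicle from each ligand reading to judge the responses.

5. If a high baseline falls with inverse agonist and an octopamine response emerges with less plasmid, expression was masking it. The answer is then yes, though the rise may not be octopamine's full effect. If the baseline is low and nothing responds at any level, masking is unlikely, and I'll record that this assay detects no recruitment.

Wherever a rise appears, I'll repeat it with fresh transfections. The level with the clearest reproducible rise becomes my agonist condition, and any high level with a raised baseline gets reserved for inverse agonists.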